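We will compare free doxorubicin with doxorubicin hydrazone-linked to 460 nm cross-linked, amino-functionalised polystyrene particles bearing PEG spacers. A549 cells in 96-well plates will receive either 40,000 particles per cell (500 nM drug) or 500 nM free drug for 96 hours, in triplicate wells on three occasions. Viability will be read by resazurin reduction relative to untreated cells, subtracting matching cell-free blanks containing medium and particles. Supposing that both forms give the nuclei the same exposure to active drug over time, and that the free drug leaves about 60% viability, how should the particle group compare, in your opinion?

With nuclear exposure stipulated to be equal, hydrazone cleavage and uptake are already accounted for, so any difference must come from the carrier or the readout.

The particles could be toxic themselves. Each weighs roughly 0.05 pg, so assuming 2,000 to 5,000 cells in 100 µL, the dose is roughly 40 to 100 µg/mL. That is substantial, but it is the amount offered, and only part will be internalised as the cells divide. Amino-polystyrene toxicity is chiefly associated with much smaller, strongly cationic particles that damage membranes and lysosomes. Large, cross-linked particles with PEG spacers are usually well tolerated. Lowering viability from 60% to 50% would require an independent loss of about 17%, and a smaller effect is likelier here. Drug-free particles at the same dose would confirm this.

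The particles could also scatter light or contribute doxorubicin fluorescence. The matched blanks remove most of this background, and a thin particle deposit should only slightly attenuate the strong signal from soluble resorufin.

The particle group should therefore show about 60% viability, similar to free doxorubicin. Attachment to a carrier gives no extra potency when the nuclei receive the same active drug over the same time.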